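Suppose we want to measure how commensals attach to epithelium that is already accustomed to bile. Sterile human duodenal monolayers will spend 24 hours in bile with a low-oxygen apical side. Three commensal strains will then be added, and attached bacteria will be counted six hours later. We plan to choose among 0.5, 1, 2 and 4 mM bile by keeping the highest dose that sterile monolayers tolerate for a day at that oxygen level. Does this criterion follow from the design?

A culture yields an attachment count only if it survives every stage in order, so the dose must pass each condition that the cells actually meet. When bile and commensals arrive together under low oxygen, a monolayer can survive the pair although either alone wrecks it, and a sterile screen then rejects a usable dose. Here the first stage is a full day in bile alone, and later inoculation cannot revive dead cells. The criterion therefore follows. Run the planned series, and take the highest dose whose live/dead staining and Lucifer Yellow permeability match bile-free wells.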